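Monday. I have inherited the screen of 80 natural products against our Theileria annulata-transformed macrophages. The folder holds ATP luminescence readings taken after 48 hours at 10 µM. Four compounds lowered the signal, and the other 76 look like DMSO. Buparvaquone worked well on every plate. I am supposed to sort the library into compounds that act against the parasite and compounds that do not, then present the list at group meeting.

What did these plates actually measure? The ATP is overwhelmingly the macrophages'. A compound can cut parasite load about as far as buparvaquone does while the host keeps dividing for days, and it would sit unnoticed among my 76. Good buparvaquone wells cannot vouch for other mechanisms. For now, those entries read "no effect on host growth; antiparasitic activity not determined."

So I need to image all 80. I will repeat the treatment beside DMSO and 50 ng/mL buparvaquone, stain with DAPI and anti-H3K18me1, and count host cells and parasite nuclei per cell. That means at least 50 cells per condition in three experiments. Scoring cells merely as infected would miss smaller schizonts.

Reduction is 1 − (treated nuclei per cell / DMSO nuclei per cell). I will call a hit when parasite counts fall more than three control standard deviations below DMSO, whatever the host does. Hits that also deplete macrophages need testing on uninfected cells, since my original four could simply be toxic. Then I will confirm at lower doses and in a second line.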